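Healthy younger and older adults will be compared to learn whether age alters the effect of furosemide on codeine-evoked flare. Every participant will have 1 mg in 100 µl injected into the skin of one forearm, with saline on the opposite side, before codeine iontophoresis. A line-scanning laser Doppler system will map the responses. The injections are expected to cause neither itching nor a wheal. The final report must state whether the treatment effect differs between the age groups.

Both groups will also receive each injection at sites left free of codeine. Symptom-free skin can still flare: about 3 cm² is a reasonable expectation for saline, and about twice that for this dose. Without these sites, an age difference in the reaction to furosemide itself would pass for a difference in its effect on codeine. Reports from different laboratories conflict, and the sizes may not hold at every age, so a pilot will verify them in each group.

All four sites will be scanned over roughly 25 cm², before injection and then each minute on the same schedule. We will define flare as the contiguous area around the injection above the site's baseline pixel mean plus two standard deviations.

For every participant, A will be furosemide minus saline without codeine, and B will be the same difference with codeine. We will report A by age first, then compare B − A between groups. Conclusions will be guarded, particularly if A differs with age, because one flare can partly cover another.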